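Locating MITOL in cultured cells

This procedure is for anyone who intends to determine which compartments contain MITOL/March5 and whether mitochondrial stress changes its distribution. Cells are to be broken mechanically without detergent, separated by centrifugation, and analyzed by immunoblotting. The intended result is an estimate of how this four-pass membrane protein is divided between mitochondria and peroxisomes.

1. Plan to account for MITOL that does not sediment. When HeLa cells transiently expressing it are needle-homogenized, a considerable share appears in the 20,400 × g cytosolic fraction despite its membrane anchors. Analyzing only pellets hides that material.
2. Choose cells with Parkin, which relocation requires. These steps work for stably expressed or endogenously tagged MITOL in Parkin-expressing HCT116 cells. In other lines, start here and check the separation with markers.
3. Depolarize with 10 µM valinomycin for three hours, alongside a vehicle control, and prepare matching coverslips for an independent view of location. Keep NMS-873 out of the medium, where 10 µM stops relocation entirely.
4. Give four Potter-Elvehjem strokes in 20 mM HEPES-NaOH (pH 7.5), 0.25 M sucrose, 1 mM DTT and 2 mM EGTA with EDTA-free protease inhibitors. NMS-873 at 10 µM is optional in this buffer, since it has no demonstrated benefit there and does not eliminate the HeLa band.
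5. Clear nuclei at 800 × g for 5 minutes so that they do not contaminate later fractions.
6. Centrifuge the cleared homogenate at 3,000 × g for 10 minutes, then its supernatant at 100,000 × g for 30 minutes. The first spin takes mitochondria and some peroxisomes, leaving the second pellet rich in peroxisomes and nearly without mitochondria.
7. Keep the last supernatant. The extent of any loss at this speed, or with endogenous MITOL, is uncertain, so recovery has to be measured.
8. Run equal cell equivalents of all three fractions and probe for MITOL, Tom20 (mitochondria), PMP70 (peroxisomes) and LDH (cytosol). In the HCT116 system, treatment raises the second pellet's portion of pelleted MITOL from around a quarter to between a third and a half.
9. State the unpelleted share alongside the pellet distribution. A band accompanying LDH need not have been soluble in life, so claim a cytosolic pool only when the intact cells on the coverslips support one.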